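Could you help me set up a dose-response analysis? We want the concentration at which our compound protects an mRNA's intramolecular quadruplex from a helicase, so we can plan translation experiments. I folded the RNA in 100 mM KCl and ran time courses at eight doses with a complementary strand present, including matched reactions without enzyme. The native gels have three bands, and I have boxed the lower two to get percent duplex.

Check first that the intramolecular band itself declines without compound. Your third band may be intermolecular quadruplex, which could supply all the duplex, so your IC50 could describe protection of the wrong structure.

Confirm the band identities, box all three, and divide each by the whole lane's signal. Using the intramolecular fraction m, compute 1 − m(t)/m(0) at every dose. Build the curve from the reproducible loss beyond the matched enzyme-free reaction. If m stays level without compound, there is no detectable intramolecular unfolding to inhibit, and these data cannot set your dose.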